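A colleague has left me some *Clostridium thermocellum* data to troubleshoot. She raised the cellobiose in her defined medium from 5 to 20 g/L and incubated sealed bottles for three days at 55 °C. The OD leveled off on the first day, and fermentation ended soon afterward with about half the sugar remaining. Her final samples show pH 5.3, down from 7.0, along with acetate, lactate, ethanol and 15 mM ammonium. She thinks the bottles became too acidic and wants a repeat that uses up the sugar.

There is still 15 mM ammonium in the spent medium. That matters because a stall after one day with half the cellobiose left is also what this organism does when nitrogen is withheld to stop growth, possibly because enzymes leading to pyruvate lose their activator. In that situation I would restore urea and arrest growth through sulfur limitation. Her cells had nitrogen to the end, so that explanation is out. A pH of 5.3 is well below their preferred range, and I'll follow her diagnosis.

1. I'll keep her nitrogen source, sulfate, cysteine and 20 g/L cellobiose unchanged.
2. I'll inoculate two anaerobic vessels at 55 °C from the same growing culture. One will be held near pH 7 by automatic addition of potassium hydroxide, and the other will be allowed to drift. Both will have the same stirring and gas handling.
3. I'll include a bottle at her original 5 g/L to check that the inoculum and medium behave normally.
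4. I'll sample every few hours on the first day and twice daily afterward for pH, OD600, cellobiose, glucose, acetate, lactate and ethanol. I'll record the base volume so that I can correct for dilution.
5. I'll count cellobiose as fermented only after subtracting half a mole for each mole of glucose released. Otherwise, sugar that was merely split would look like an improvement. Yields will be product formed over that corrected amount.
6. For each interval, I'll divide cellobiose fermented per liter by mean biomass concentration and elapsed time, then plot those rates beside pH.

If acid stopped her cultures, the controlled vessel should continue after the drifting one quits. I'll repeat the pair before recommending pH control for her routine work. If both stop at the same point, I'll look next at product accumulation and the other nutrients.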